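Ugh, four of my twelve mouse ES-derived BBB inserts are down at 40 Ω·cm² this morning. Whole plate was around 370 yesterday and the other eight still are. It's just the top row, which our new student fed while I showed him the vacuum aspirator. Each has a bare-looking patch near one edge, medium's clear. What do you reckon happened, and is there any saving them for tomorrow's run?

It sounds as though the aspirator tip touched the membranes or sucked off a patch of cells. One row, one feed and a bare spot near each edge fit that very well, and even a small hole will collapse TEER. Drying during the feed is the runner-up, though that usually damages a broader area.

I wouldn't count on those four for tomorrow. Cells may cover a small scrape in a day or two, but tight junctions take longer, and a punctured membrane won't recover. Check under the microscope for tears and discard any torn ones. Feed the rest gently and reread in the morning. If they return to around 370 Ω·cm² and pass a tracer check, they could serve as extras, but otherwise use them for staining practice.

Plan the run around the eight good inserts, for example two conditions with four each, or drop a secondary condition and run it with the next batch. Recheck their TEER just before dosing.

For the next feed, have him use a P1000 or turn the vacuum right down with a fine tip fitted. He should tilt the plate, keep the tip against the insert wall, leave a little medium behind and refill each insert straight away. Nearly everyone does this once, and the ruined inserts are ideal for him to practise on.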